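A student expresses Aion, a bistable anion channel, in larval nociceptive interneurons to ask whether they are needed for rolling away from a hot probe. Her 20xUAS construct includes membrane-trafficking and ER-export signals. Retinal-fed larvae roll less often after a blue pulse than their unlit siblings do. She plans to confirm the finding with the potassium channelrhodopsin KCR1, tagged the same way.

**Which comparison is missing?** She must compare unlit larvae with driver-only and effector-only controls. Strongly expressed, trafficking-enhanced Aion can impair behavior before activation yet still give a light effect.

**What if unlit rolling is depressed?** She should exclude stray light, close the channel with 595 nm light, and retest. If the deficit persists, she should use 5xUAS, which suffices for silencing and is the better starting point.

**Should KCR1 also start at 5xUAS?** No. Strong expression is not always disruptive. She should use its validated 20xUAS lines and check their baseline too.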